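Bare roughened acrylic can pull many bacteria out of suspension, probably by adhesion. Coated with a light-activated disinfectant, it removes few in darkness. Anyone subtracting the bare plastic's loss therefore shortchanges the coating's killing under light.

My other reading concerned PIR3.5, the supposedly inactive partner of the kinase inhibitor IPA-3. In some leukaemia lines it kills more cells than the inhibitor, for unknown reasons, which makes it a misleading background. Both controls do something of their own.

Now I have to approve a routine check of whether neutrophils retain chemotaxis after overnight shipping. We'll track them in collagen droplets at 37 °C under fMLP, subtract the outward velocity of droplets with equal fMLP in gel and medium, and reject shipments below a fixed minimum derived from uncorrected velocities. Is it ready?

Again a treated reference is being counted as zero, so its own activity will be charged against the test. My counterpart to the acrylic and PIR3.5 is the equal-fMLP droplet, where cells can drift outward, possibly because collagen adsorbs attractant. We could reject usable shipments.

It isn't ready, since matching the additions doesn't guarantee an absence of gradient. I needn't discard that control, though, because it still measures stimulated speed. For direction, I'll subtract fMLP-free droplets from each shipment, checking that they sit near zero, and add droplets with fMLP only in the gel, which should give inward movement.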